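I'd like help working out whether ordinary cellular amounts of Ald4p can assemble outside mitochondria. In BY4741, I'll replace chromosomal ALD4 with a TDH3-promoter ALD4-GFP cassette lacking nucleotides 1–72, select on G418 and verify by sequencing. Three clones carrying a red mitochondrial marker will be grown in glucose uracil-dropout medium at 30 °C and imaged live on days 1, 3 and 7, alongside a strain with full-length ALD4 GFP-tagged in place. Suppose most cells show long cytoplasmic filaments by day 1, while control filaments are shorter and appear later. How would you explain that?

Let's list what differs between our two strains. Removing the first 72 nucleotides deletes the mitochondrial targeting sequence, so, with a start codon supplied, the protein stays in the cytoplasm. But we have also replaced the promoter. TDH3 is among the strongest in yeast and is highly active on glucose, whereas native ALD4 is glucose-repressed and rises as glucose runs out. A single copy at the native locus therefore doesn't give us ordinary amounts.

Is that difference big enough to matter? During glucose growth, we could roughly expect a tenfold or greater excess, narrowing as the control derepresses. Assembly depends on concentration, so a strain that crosses the threshold sooner and has more protein to add will make earlier, longer filaments. The shared GFP tag doesn't cancel that difference.

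The compartments also differ. Mitochondria occupy only a few percent to perhaps a tenth of the cell, so they concentrate native Ald4p, and their shape may limit filament length. The same amount spread through the cytoplasm would be much more dilute and might never assemble. Our strong promoter could be making up for exactly that dilution.

So we would explain the early, long filaments mainly by high, early expression, perhaps helped by more room to grow. Provided they lie apart from the red marker, they show that Ald4p-GFP can assemble outside mitochondria when overproduced, but leave ordinary amounts untested. To test those, we should delete the targeting sequence while keeping the native ALD4 promoter and an ATG, then compare protein levels with the full-length strain by anti-GFP blot on days 1, 3 and 7. Cytoplasmic filaments at matched abundance would answer yes, while diffuse fluorescence would indicate that assembly needs a higher concentration or the mitochondrial environment.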